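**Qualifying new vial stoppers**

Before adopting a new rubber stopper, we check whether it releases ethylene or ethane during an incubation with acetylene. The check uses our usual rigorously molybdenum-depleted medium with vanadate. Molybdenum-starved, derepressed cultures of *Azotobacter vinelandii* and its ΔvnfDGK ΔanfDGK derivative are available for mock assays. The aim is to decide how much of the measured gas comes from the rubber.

1. Compare old and new stoppers using cell-free medium. The deletion strain is unsuitable as a blank because it can produce as much ethylene as its parent.
2. Allow for ethane at around 0.6% of ethylene with either culture. The mutant accumulates NifDK, plausibly containing vanadium cofactor, so ethane proves neither faulty rubber nor the presence of alternative nitrogenase proteins.
3. Run both strains under trusted stoppers before rejecting a batch. Evidence for their similar output is sparse, and this checks it under our conditions.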